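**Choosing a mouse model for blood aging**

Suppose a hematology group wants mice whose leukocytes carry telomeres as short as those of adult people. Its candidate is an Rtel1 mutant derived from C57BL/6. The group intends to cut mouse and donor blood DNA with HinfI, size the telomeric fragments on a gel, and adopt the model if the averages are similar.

Similar averages cannot qualify the model. In this mutant's blood, mean fragment length can exceed the sequenced median repeat length by roughly 10 kb. The human excess can be smaller, hiding much shorter mouse repeats, although evidence for such a match stops at a single fibroblast pairing.

Measure both blood samples by NanoTelSeq long-read sequencing, allowing 10–20 µg of high-molecular-weight DNA each. Limit truncation bias by ranking reads longest first and keeping those longer than the running median telomere length plus 100 nucleotides. Call the model human-length only if the sequenced lengths agree.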